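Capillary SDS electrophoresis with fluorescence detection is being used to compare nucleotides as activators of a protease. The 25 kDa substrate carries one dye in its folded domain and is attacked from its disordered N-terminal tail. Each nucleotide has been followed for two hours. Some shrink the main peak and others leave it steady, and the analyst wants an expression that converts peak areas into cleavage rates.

Let U, C and D be the fractions of substrate that are uncut, clipped near the tip and cut deeply, so U + C + D = 1.

Clipped molecules keep the internal dye. If they comigrate with uncut ones, the normalized main peak is

F = U + C = 1 − D.

A nucleotide that promotes only clipping therefore gives F = 1, however fast it acts. These traces cannot establish whether that happens.

Now place the sole dye at the extreme N-terminus. Both kinds of cut detach it from the large body, giving

F = U = 1 − C − D.

If a fraction P resists cleavage and the rest reacts with rate constant k, then dF/dt = −k(F − P). With F(0) = 1,

F(t) = P + (1 − P)exp(−kt).

The initial rate, used for ranking, is thus k(1 − P).

In practice, relabel at that tip, remove free dye, and verify that the separation detects peptides of about 2 kDa. Record the whole trace and fit the main peak relative to time zero. Any product rising above no-nucleotide and no-enzyme controls indicates activation, and its rise should accompany the main peak's fall.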